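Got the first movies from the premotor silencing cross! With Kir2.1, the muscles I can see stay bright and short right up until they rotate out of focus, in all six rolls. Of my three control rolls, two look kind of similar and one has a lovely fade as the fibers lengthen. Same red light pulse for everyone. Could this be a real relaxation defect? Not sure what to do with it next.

It could be, but with two of three controls looking similar, these movies don't show it yet. My first suspicion is that eight rolls show muscles contracting into the C-bend, while your lovely control shows the side where they emerge and relax. Larvae roll toward nociceptive input, so if your pulse activates nociceptors from the objective side, expect mostly contracting views even in normal animals.

Start with the movies you have. Sort them by whether the visible muscles enter or leave the bend (clockwise versus counterclockwise won't tell you), and compare only matching views. Pick the same identified muscles, align them to entering or leaving the bend, and plot length and brightness for as long as they stay sharp. If the Kir2.1 fibers are only seen entering, you can't tell either way. If they stay short well after leaving the inside of the bend, where the control fades, that's promising. Compare by rotation angle as well as time, since slower rolling alone prolongs contraction, and trust length over brightness, because GCaMP decays slowly and shortening itself brightens fibers.

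Next, get more relaxing views. With nociceptors lit from the objective side, budget roughly six rolls for each, and check that yield on your rig. Or try activating Goro neurons, which can give both views. Trade some magnification for depth of field and record about ten larvae per genotype, with driver-only and UAS-Kir2.1-only controls that carry the same optogenetic transgenes. Keep recording for ten seconds after the pulse, score blind, and compare time to half relengthening in relaxing views, counting each larva as one sample.

If you still lose the fibers too early, try crawling, where they stay in view, or fast volumetric imaging if the effect may be specific to rolling.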